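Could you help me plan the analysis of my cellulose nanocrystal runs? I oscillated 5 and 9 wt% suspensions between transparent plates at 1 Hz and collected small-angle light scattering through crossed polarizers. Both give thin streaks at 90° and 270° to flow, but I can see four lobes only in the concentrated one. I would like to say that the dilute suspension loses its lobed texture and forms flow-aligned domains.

First find out whether the instrument makes those streaks, which can happen despite crossed polarizers. With unchanged optical and camera settings, record empty-cell images at several lower-plate rotations, because a single position can miss them. If they appear, clean or reposition the plate and remeasure. Exclude persistent artifacts with fixed sectors sized from those images before plotting intensity against azimuth. Call obscured lobes unresolved, as the streaks may be hiding them. Claim aligned domains only if the streaks are missing from every blank, outlast cleaning and reloading, and change reproducibly with strain.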